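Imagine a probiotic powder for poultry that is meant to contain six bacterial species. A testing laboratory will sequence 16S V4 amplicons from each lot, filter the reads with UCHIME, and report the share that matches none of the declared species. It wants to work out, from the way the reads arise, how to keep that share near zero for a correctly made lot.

PCR turns a fraction c of reads into chimeras, and filtering misses a fraction m of those. Roughly c × m of reads therefore survive as false sequences. With UCHIME, m can reach one half, so c must be small. Fidelity cannot supply c: for simple V4 mixtures at 30 cycles, it can be about 8% with Q5 but 1% with the less accurate AccuPrime. Measure c on a known six-species mock, trying AccuPrime and KAPA HiFi first. Since c grows with cycling, test all lots with the best enzyme at the lowest cycle number giving enough product.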